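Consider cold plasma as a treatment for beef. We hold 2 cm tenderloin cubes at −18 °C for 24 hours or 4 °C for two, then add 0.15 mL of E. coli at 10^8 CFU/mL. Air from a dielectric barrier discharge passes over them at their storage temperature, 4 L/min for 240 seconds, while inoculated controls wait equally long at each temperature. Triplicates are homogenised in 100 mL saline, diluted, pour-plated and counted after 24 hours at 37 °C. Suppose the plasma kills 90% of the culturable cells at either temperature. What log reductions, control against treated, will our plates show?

Plate counting works best on well-mixed suspensions in which the organism of interest dominates, cells are recovered equally from all samples, and killing stops at sampling. Beef is solid, nonsterile and here sometimes frozen, so those properties need checking. Homogenising the whole cube should recover freshly applied cells similarly from treated and control meat, while the saline dilutes residual oxidants and meat proteins quench them.

Freezing could kill or injure cells independently of the plasma. However, the inoculum is added after the 24-hour hold, so it experiences only minutes of cold and one thaw, which the matched controls share. If freezing halved the count, the control would retain 50% and the treated cube 5%, still a tenfold difference. Freezing could alter susceptibility to plasma, but the stipulated 90% kill already includes any such effect.

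Native flora could also grow on nonselective agar and mask the reduction. Each cube receives 1.5 × 10^7 CFU, leaving 1.5 × 10^6 after treatment, before any cold losses. A cube weighs about 8 g, so fresh beef carrying roughly 10^3 to 10^4 CFU/g contributes only about 10^4 to 10^5 CFU. Even if all of those escaped the plasma, the reduction would be at least 0.97 log. The background would need to reach around 10^5 CFU/g and largely survive treatment to compress the result noticeably, which is unlikely for freshly cut, sound tenderloin.

The plates should therefore show about a 1.0 log reduction at both −18 °C and 4 °C. With full recovery, the homogenates would contain roughly 1.4 × 10^5 CFU/mL for controls and 1.4 × 10^4 CFU/mL after treatment, giving about 140 colonies from 1 mL of the 10^-3 and 10^-2 dilutions, respectively. Both frozen counts may be somewhat lower, with the same gap between them.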